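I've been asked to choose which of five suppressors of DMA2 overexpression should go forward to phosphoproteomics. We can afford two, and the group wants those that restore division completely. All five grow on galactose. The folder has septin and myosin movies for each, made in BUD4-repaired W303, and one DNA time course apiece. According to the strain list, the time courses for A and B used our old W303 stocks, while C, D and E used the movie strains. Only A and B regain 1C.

The same suppressor can pass or fail a division assay depending on its BUD4 allele. Hyperactive Tem1 gives DMA2-overexpressing cells septin clearance and growth either way, but gives back 1C only with W303's truncation. My two apparent winners are exactly the ones measured with that truncation, so I may just be ranking hosts. I can't assume all five act like Tem1, either.

I need each suppressor, with and without excess Dma2, on both alleles, plus shared control and defect-only strains, all identically tagged. Knocking out BUD4 won't do, as that relieves the septin block unaided.

I'll run the DNA profiles first, inducing half an hour before G1 release and continuing into cycle two. Everything gets spotted as well. I'll fill the gaps in the movies, especially the truncated defect and suppressed strains.

My table will list clearance, constriction, division and growth per allele, each judged against its own confirmed defect control. Then I'll choose two, and specify that the extracts come from the background in which they actually divide.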